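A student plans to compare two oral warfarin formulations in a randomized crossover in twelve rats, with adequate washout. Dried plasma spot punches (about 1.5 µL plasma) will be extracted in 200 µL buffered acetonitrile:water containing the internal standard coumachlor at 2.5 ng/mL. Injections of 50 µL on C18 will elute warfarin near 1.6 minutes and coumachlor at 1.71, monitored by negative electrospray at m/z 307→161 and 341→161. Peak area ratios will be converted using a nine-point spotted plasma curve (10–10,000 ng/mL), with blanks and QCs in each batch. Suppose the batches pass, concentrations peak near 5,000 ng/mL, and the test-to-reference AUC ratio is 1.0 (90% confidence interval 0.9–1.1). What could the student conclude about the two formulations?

A warfarin molecule absorbed by the rat circulates mostly bound to albumin. Once the plasma is separated and dried, it is removed from hepatic metabolism and is chemically stable through ordinary storage away from light. Acetonitrile then releases it from protein and paper, so it reaches the column intact and represents total plasma warfarin at the time of sampling.

About 1.6 minutes after injection it enters the electrospray, with coumachlor only seven seconds behind. If the peaks overlap, the two could compete for charge, and abundant warfarin could suppress the internal standard and inflate the ratio. However, even 5,000 ng/mL in plasma becomes only about 38 ng/mL in the extract, or roughly 0.1 µM, below the micromolar levels at which such competition usually becomes substantial. The calibrators experience the same overlap up to twice that concentration, and passing QCs show that the ratios convert accurately. To conceal a real difference, the distortion would have to affect study samples differently from standards at the same concentration, which is implausible. The shared m/z 161 fragment is also harmless, since the precursors are 34 mass units apart.

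The student can conclude that the formulations give equivalent total warfarin exposure in these rats, because the 90% confidence interval of 0.9–1.1 lies within the conventional 0.80–1.25 limits. A full bioequivalence claim would also require the Cmax comparison, since AUC alone does not establish similar absorption rates.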